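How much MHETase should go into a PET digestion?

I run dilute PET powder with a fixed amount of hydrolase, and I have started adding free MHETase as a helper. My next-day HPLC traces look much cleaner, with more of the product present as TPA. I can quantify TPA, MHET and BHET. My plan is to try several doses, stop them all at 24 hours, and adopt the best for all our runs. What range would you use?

A single 24-hour reading could give you the wrong dose in either direction. Ranking by purity favors lots of helper even if less plastic has dissolved. Ranking by conversion may reject a helper that would pay off a day later.

This happens because even a little free MHETase can slow the hydrolase from the outset, whereas clearing MHET helps only after enough would have built up to inhibit. On dilute powder near 50 °C, be prepared for conversion to decline with dose at 24 hours, with an intermediate optimum emerging around 48. Results vary among labs, so test your own pair:

1. Keep the hydrolase constant and use your real solids loading. Set helper-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1.
2. Sample at 12, 24, 36 and 48 hours, and longer if the mixtures are still catching up.
3. Add the moles of TPA, MHET and BHET. Conversion is that total times 192.2 g/mol, divided by starting PET mass. Purity is TPA over the total, and TPA yield is conversion times purity.
4. Divide each conversion by the no-helper conversion from the same hour. A value under one means net interference.
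5. Pick the dose at the hour you will actually harvest. This matters most, and for short runs the answer may be zero. Confirm it with a separate series.
6. Test for interference with catalytically inactive helper. To see how much inhibition there is to relieve, spike helper-free reactions with realistic MHET levels, subtracting the spike from the products.

If you need speed early, screen fusions against equimolar hydrolase alone, varying domain order and linker and favoring predicted structures with an open hydrolase cleft. An N-terminal helper with a flexible linker of 20–36 residues is a reasonable start, though many constructs will not win. Follow whole time courses, since an unstable helper can lose its lead.

Repeat the dosing series if you change enzymes or move to high solids, where more MHET accumulates.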